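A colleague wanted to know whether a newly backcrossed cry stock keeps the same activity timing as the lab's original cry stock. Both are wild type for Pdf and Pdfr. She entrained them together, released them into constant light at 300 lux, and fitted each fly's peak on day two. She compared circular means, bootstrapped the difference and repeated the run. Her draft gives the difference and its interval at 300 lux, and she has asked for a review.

The comparison is sound. A single brightness misleads when flies lack PDF signaling as well as CRY, because their peak in constant light can then move enough with intensity to turn an apparent delay into an advance. Both of her stocks retain PDF and its receptor, and such cry flies hold nearly the same phase from dim to bright light. An intensity series is therefore unnecessary for this stock check. She should submit the draft with both runs shown, using the intervals to judge whether any difference is large enough to matter.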